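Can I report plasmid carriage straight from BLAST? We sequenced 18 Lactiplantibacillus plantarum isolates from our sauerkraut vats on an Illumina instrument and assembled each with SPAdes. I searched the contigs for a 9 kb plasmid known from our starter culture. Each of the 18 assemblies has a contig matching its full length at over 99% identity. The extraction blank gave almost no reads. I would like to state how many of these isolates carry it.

The detail that matters is that you have no negatives. Every assembly contains the plasmid, so your search answers the question.

Counting from assemblies causes trouble when an isolate gives no hit. SPAdes can leave a whole plasmid out of its contigs and its final graph even though the reads contain it, and so an empty search has to be followed up in the reads. That failure can only lower a count. It cannot produce a full-length match, and you have no missing carriers to recover.

Go ahead in the ordinary way.

1. Record the reference you searched with, the software versions, and your identity and length criteria.
2. For each isolate, divide the number of reference bases covered by the alignment by the reference length, counting each base once. A circular plasmid may be opened at a different position from your reference, so two adjoining alignments on one contig are normal.
3. Tabulate that fraction with the percent identity and the contig name. Your matches span the whole plasmid, so they cannot be explained by a shared insertion sequence alone.
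4. Include your routine quality information, including the clean blank.
5. Divide carriers by isolates examined, and report that the plasmid sequence was detected in 18 of 18.

There is no need to map reads or run a second assembler to support this count, and no reason to label it a minimum, since it cannot rise.

Keep the claim to the isolates you sampled. Colonies from vats that share a starter may well be descendants of one strain, so the figure says little about the species in general. For your own collection, the BLAST table is sufficient.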